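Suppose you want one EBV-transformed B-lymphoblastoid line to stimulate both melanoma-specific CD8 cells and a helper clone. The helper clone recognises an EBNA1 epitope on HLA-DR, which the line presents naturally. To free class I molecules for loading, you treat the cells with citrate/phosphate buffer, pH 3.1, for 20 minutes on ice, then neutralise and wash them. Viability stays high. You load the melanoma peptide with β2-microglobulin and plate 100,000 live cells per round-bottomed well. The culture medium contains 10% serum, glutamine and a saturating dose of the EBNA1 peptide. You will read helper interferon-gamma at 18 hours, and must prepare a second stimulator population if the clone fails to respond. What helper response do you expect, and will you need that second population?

Consider first what the acid does to each molecule. At around pH 3, class I loses β2-microglobulin and releases its peptide, which is why you can reload it. HLA-DR normally acquires peptide in acidic compartments and is considerably more tolerant. On that basis, the helper clone should still respond.

Now imagine finding no interferon-gamma at 18 hours. The most plausible explanation would be that twenty minutes, a long exposure for class I stripping, had also removed some EBNA1 peptide from DR. Naturally presented EBNA1 is often sparse, so even a partial loss could matter if the clone depended on that supply.

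In your wells, though, it does not. A saturating dose of its peptide is present throughout the culture, ready to load any receptive DR. For the response to disappear, the acid would have to ruin nearly all the DR and prevent its replacement. These cells are alive and unfixed, and they should keep delivering fresh molecules to the surface once warmed.

Could they be alive but too damaged to stimulate? High viability does not guarantee full function, but 100,000 cells in a round-bottomed well provide abundant contact, and an established clone needs relatively little costimulation. A few hours of recovery might trim the accumulated cytokine without abolishing it.

The other ingredients give little cause for concern. Serum proteases can degrade peptides, but loading begins immediately and you start with an excess. The added β2-microglobulin acts on class I, and a short melanoma peptide is unlikely to outcompete a saturating DR ligand. Neutralising and washing should remove the acid itself.

I expect a clear, strong helper response, probably close to that obtained with untreated cells given the same peptide, and I would not prepare a second stimulator population. Include wells of the clone with peptide but no stimulators, because activated human T cells express DR and can present to one another, and that tells you how much the line contributes. I am quite confident of the response, although with peptide in the medium it will not tell you whether natural EBNA1 presentation survived the acid.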